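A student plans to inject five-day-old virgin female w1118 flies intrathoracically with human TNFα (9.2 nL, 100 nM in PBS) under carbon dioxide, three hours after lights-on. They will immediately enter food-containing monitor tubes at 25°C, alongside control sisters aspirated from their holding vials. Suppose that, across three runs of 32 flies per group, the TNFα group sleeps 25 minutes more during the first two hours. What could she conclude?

The two groups differ in more than TNFα. The injected flies also undergo carbon dioxide anaesthesia, a thoracic wound and a saline load, whereas their sisters are only aspirated. Recording starts immediately, so the measurement coincides with recovery.

Fly sleep is normally scored as at least five minutes without movement, which means post-anaesthetic immobility counts as sleep. Wounding can also promote real sleep through stress and immune signalling. Together, these effects need to supply only 25 minutes, the equivalent of five minimal sleep bouts, to explain the entire result. That is quite plausible over the first two hours, especially while the unanaesthetised controls are exploring new tubes. Three runs would reproduce this bias as readily as a cytokine effect.

She can conclude that the whole injection procedure increased scored sleep by 25 minutes relative to aspiration, but cannot attribute any of that increase to TNFα. She needs sisters injected with 9.2 nL of the same vehicle, with matched carbon dioxide exposure and time of day. Extra sleep relative to those flies, persisting after locomotion has recovered and reversible by a gentle stimulus, would support a sleep-promoting effect of the TNFα preparation.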